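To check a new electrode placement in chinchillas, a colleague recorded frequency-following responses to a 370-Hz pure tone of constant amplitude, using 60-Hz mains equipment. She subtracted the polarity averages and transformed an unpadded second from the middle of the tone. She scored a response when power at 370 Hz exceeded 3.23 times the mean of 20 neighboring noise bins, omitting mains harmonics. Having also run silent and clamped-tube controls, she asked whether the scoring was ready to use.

Her scoring is appropriate. Testing a single frequency can miss responders when a tone is amplitude-modulated, because the sound then includes sidebands at the carrier plus and minus the modulation rate, and some listeners are detectable only there. Her tone had constant amplitude, and she analyzed its steady middle. There are no sidebands to test, and adding targets on either side would only force a stricter threshold.

The remaining choices also hold. The target avoids the mains harmonics at 360 and 420 Hz, and one second contains exactly 370 cycles. Subtracting the polarities preserves activity that follows the waveform. Provided the noise is locally flat, her power ratio has an F(2, 40) null distribution, for which 3.23 is the correct cutoff for one test at 0.05.

She should go ahead with 370 Hz alone for every animal and report her false-positive and leakage controls alongside. For a chinchilla below threshold, she should review the noise and number of trials as usual, then state that a response was not detected, without inferring hearing loss.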